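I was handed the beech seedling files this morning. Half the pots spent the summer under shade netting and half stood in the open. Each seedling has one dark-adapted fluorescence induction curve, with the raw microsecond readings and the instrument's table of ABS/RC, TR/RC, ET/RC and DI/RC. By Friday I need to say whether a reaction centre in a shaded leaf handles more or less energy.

That table treats photosystems as independent. If my shaded leaves share excitation more, their flatter initial rise will understate their fluxes more, possibly flipping my answer.

I need every seedling's curvature. Taking readings at 50, 100 and 300 µs, FJ at 2 ms and the peak Fm, I'll compare the observed rise, W = (F100 − F50)/(FJ − F50), with the unconnected expectation, WE = 1 − [(FJ − F300)/(FJ − F50)]^(1/5). That gives C = (WE − W)/[VJ × W × (1 − WE)], where VJ = (FJ − F50)/(Fm − F50).

Then I'll scale each seedling's F50-based fluxes by its own 1 + C. These are model estimates, so I'll run the statistics on the originals too and show both.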